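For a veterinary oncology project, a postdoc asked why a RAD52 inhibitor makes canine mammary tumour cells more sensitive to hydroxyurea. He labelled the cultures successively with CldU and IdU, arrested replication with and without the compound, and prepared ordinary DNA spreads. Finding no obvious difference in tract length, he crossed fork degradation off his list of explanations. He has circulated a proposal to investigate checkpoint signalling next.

The standard approach treats unchanged tract length as proof of protection, but it reliably detects degradation only when both labelled strands are lost. RAD52 is proposed to help MUS81 clip the flap left by resection of one strand. Inhibiting it could therefore leave a stainable flap at a degraded fork. That mechanism is inferred, and he must test whether the effect occurs in dog cells.

The missing step is S1 nuclease treatment, which eliminates single-stranded DNA. He should repeat both arms with and without 50 µM mirin, alongside unarrested cultures. Each monolayer needs 5–10 minutes in cytoskeletal buffer with 0.5% Triton X-100, followed by washes in PBS and S1 buffer (50 mM NaCl, 30 mM sodium acetate, 10 mM zinc acetate, 5% glycerol, pH 4.6). Half the dishes then receive 20 U/mL S1 and half receive buffer, for 30 minutes at 37°C, before washing, scraping and spreading.

Degradation belongs back on his list if digestion uncovers mirin-sensitive IdU shortening relative to digested vehicle. Since daughter-strand gaps also yield to S1, he should verify exposed nascent DNA by non-denaturing immunofluorescence.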